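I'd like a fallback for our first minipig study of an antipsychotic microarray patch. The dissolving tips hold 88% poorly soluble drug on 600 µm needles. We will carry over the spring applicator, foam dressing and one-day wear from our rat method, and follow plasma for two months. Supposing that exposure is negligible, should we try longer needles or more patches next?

First ask whether the process was allowed to finish. When the time allowed comes from an easier case, anything slower gets recorded as a failure. Yeast microscopists meet this with a dye that reaches the vacuole in half an hour in growing cells but, for reasons nobody knows, needs hours as growth stops.

Your rats are the growing cells. In pigs, you may be lifting the tips out before they separate, and would then redesign a patch that might have worked.

I would try longer wear. Tips made mostly of poorly soluble drug can take days to dissolve in living minipig skin, perhaps because it supplies little water. Look for persistent tips and high residual drug on used patches, and image insertion if you can, since shallow penetration leaves the same signs. Then compare 24, 48 and 72 hours in live animals, because excised skin can dissolve these tips within hours. The evidence for 48 hours is thin, so settle on the briefest tolerated wear that leaves no tips, brings residue to a plateau and sustains plasma drug after removal.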